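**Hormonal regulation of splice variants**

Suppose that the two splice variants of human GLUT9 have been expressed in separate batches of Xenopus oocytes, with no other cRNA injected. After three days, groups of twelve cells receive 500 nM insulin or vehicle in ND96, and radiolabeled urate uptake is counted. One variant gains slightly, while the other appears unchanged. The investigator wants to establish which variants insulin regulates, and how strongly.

Repeat the experiment with ND96's KCl replaced by equimolar NaCl. Even 2 mM K⁺ dampens responses through the oocyte's own insulin receptor, enough to conceal severalfold stimulation and reverse the variants' order. Use this medium for both 30 minutes of pretreatment and 60 minutes of uptake. Run ND96 alongside, with untreated and water-injected controls in each buffer. From background-subtracted basal uptake B and stimulated uptake S, report S/B and S − B, because K⁺ removal can shift baselines unequally. The result shows capacity to respond, without establishing a ranking in vivo.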